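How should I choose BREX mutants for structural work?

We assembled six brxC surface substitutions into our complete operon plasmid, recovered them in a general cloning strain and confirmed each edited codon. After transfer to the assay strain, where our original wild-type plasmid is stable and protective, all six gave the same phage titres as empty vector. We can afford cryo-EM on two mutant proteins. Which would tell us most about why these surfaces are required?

Rebuild the mutants by transforming fresh assemblies directly into your assay strain before choosing any for cryo-EM. A cloning strain can favour defence operons that have been inactivated elsewhere, and checking the edited codon misses that damage. Your six identical phenotypes may therefore say nothing about those surfaces.

How widely this happens is unknown, but whole-plasmid sequencing of your existing clones will reveal any extra changes. Sequence the rebuilt plasmids fully too, keep them in the assay strain and repeat the titres. Choose only among mutants that lose protection with an otherwise intact operon.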